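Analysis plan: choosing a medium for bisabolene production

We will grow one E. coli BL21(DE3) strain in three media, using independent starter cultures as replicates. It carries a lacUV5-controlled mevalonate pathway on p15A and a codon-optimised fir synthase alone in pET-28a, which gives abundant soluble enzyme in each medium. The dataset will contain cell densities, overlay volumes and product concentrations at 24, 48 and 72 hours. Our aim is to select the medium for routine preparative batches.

Promoter changes would take priority if a trc-driven synthase were too scarce to consume the FPP from the mevalonate pathway. Here, the pET vector already provides strong T7 expression in a DE3 host, alongside a moderate upstream module, so the medium comparison will proceed without recloning.

For each flask, we will multiply product concentration by remaining overlay volume and divide by aqueous volume. We will compare 72-hour titres by one-way analysis of variance, report pairwise differences with Tukey intervals and select the most productive medium, using cost to settle close results.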